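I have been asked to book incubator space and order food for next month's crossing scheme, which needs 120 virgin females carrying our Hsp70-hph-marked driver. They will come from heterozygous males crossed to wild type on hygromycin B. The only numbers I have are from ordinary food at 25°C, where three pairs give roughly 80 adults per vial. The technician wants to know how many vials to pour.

A quarter of 80 suggests six vials, but that assumes carriers survive. Uninduced Hsp70 may make too little Hph, and weakening the drug invites escapers. I should plan on heat shocks and measure yield under them.

First I need a pilot: the cross and non-carriers, a dose series including vehicle, heated and unheated, four vials each. Heated vials go three-quarters deep into a 37°C bath for 30 minutes on days 1, 3, 5 and 7, after which the parents come out. I will count through day 21 and choose the lowest dose that kills all non-carriers while leaving the cross near half its equally heated vehicle yield, checking survivors by PCR.

Carrier females per vial then equal heated vehicle yield × ¼ × the fraction of carriers surviving. That fraction is twice the cross's relative survival. If, for illustration, the yield were 60 and the fraction 0.9, I would need 120 ÷ 13.5, or nine vials, plus spares for missed virgins and infertile crosses.

The hygromycin evidence covers just one insertion, so my pilot sets the order.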